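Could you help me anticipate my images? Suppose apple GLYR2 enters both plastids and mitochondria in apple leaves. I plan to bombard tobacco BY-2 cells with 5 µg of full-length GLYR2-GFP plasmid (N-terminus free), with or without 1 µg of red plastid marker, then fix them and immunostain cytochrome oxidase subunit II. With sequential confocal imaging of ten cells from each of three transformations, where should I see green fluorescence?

The first question is whether tobacco cells will read an apple targeting sequence correctly. Plastid and mitochondrial import machinery is well conserved among flowering plants, and C-terminal GFP leaves the presequence exposed. BY-2 plastids are nongreen but import competent. Losing a destination would require nearly complete failure of one import route, whereas a shift in the ratio between them is much more likely.

Import could also saturate. Assuming a roughly 5 kb plasmid, 5 µg is about 10¹² copies, although only a tiny fraction reaches any nucleus. Import takes minutes, GFP matures over tens of minutes, and expression builds over hours, so import should keep pace in moderately expressing cells. The plastid marker, at one fifth of the DNA mass, should add little competition, and the samples without it check this. Very bright cells may show some cytosolic haze.

Finally, mitochondrial signal could be overlooked. A plastid roughly 2 µm across has about 25 times the volume of a 0.7 µm mitochondrion, so plastids may dominate the image. However, mitochondria are probably several times more numerous, and both exceed the roughly 0.25 µm lateral resolution. Even at several-fold lower GFP concentration, mitochondria should be detectable with suitable gain. Formaldehyde fixation generally preserves enough GFP fluorescence, and sequential acquisition limits bleed-through, provided the antibody dye is distinct from the red marker.

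Green fluorescence should therefore appear in both plastids and mitochondria. Expect larger bodies, sometimes with thin stromules, that overlap the red plastid marker, together with many smaller dots or rods that overlap cytochrome oxidase subunit II staining. Plastids may look brighter and the balance may vary among the thirty cells, but the dual pattern should appear with or without the plastid marker.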